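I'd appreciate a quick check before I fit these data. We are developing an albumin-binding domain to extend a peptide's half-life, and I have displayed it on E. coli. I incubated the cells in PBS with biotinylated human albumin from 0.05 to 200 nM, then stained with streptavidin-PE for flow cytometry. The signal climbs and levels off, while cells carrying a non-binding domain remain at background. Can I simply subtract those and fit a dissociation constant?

Yes, go ahead. An upward curve needs an extra reference binder when albumin is present at hundreds of micromolar, where it can inflate staining for a separate biotinylated target. Your albumin is itself the labeled target and never exceeds 200 nM, so the climb reflects ordinary saturation binding.

Subtract the non-binder at each concentration, normalize for display, and fit S = Smax × A/(Kd + A), where A is free albumin and Smax is the plateau. Make sure the incubation reached equilibrium and the cells did not deplete the lowest concentrations. Report the result as an apparent cell-surface Kd.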